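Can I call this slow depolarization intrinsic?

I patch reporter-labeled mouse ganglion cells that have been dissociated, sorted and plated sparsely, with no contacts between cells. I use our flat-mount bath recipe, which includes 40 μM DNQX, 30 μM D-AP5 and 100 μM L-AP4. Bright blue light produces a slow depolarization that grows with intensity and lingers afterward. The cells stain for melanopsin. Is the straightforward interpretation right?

Best answer: Yes. That recipe needs caution in intact retina, where surviving cone input to OFF bipolar cells can make ganglion cells hyperpolarize during light and burst when it ends. Labs differ on this, and population spikes may conceal it, so in flat mounts you should check voltage with and without the GluK1 blocker ACET (1 μM).

Your cells are physically isolated, however, with neither bipolar synapses nor coupled neighbors. No extra antagonist is needed. Measure the depolarization against baseline as usual and report an intrinsic response consistent with melanopsin.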